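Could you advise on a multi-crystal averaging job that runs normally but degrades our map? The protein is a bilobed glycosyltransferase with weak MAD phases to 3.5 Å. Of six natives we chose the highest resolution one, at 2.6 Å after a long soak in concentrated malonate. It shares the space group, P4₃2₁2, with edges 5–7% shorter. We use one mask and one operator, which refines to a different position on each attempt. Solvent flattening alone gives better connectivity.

Most likely the lobes have moved relative to each other. Shrinkage of 5–7% per edge removes roughly 15–20% of the cell volume, so the malonate has probably dehydrated the crystal and shifted the hinge. One operator cannot superimpose both lobes, which would explain the wandering refinement and smeared density.

I would first change partners. Of the other five natives, start with one whose cell is close to the MAD crystal's, even at around 4 Å, since it probably shares the conformation. A difference of 1–2% can suffice, though truly isomorphous sets add little independent information. Judge quality by I/σ and Rpim, as Rmerge rises with multiplicity. With consistent indexing, refine the operator from near the identity and average in DMMULTI or phenix.multi_crystal_average, keeping the MAD phases as restraints. Add other sets one at a time, keeping those that improve connectivity.

Then return to the 2.6 Å data, giving each lobe its own mask and operator. Cut each from the improved map, leaving out the hinge, and place them separately with Phaser, checking that they adjoin sensibly. If no native is close, try this with the solvent-flattened map, though its poorer density makes placement harder. Refine the operators at about 6 Å, then at 4 Å, and average, extending in small steps from 3.5 Å.

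The cell change alone does not prove hinge motion, so refine each lobe's operator from several starts. Two stable solutions differing by several degrees, each with a better local correlation than the whole molecule, confirm it. Judge this before averaging, which inflates the correlation.

If that fails, check these in order:

- The starting operator may be too far off. Repacking in the shrunken cell can move the molecule beyond the reach of local refinement, so use a full search there.
- Settings may have carried over from the MAD crystal. Recalculate the solvent content (55% would fall to about 45%), trim mask overlaps with symmetry mates, and derive the native's starting phases from the placed density, because the MAD phases will not transfer directly.
- One lobe may have become disordered or bent internally. If only one can be placed, average that one alone.

As a fallback, build what you can into your best map and use those lobes for molecular replacement into the 2.6 Å data, which remain your best set for refinement.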